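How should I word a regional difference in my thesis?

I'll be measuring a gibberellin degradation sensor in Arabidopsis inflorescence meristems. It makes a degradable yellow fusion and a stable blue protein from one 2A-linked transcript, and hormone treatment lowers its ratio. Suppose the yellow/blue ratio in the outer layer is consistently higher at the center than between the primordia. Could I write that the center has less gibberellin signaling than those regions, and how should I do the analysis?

Yes, you could, and the ordinary analysis will do.

There is a situation in which these ratios need more care. A degron-free reporter, pRPS5a-driven VENUS-2A-TagBFP, shows a reduced yellow/blue ratio at the center of this meristem. Its cause is unknown, and it isn't established that sensors share it. It matters when someone finds a low central ratio and wants to call that high signaling. They need a matched nondegradable control, plus independent evidence if that control dips.

Your central ratio would be the higher one. A bias that pulls central ratios down cannot have created that difference. If your sensor has the bias, it is making the gap look smaller, and if it doesn't, there is nothing to allow for. Away from the center, that degron-free reporter is nearly even, and the high gibberellin signaling between primordia needs no correction.

So proceed like this:

1. Check that the plants you will image express the sensor, and use the same acquisition and processing for all of them.

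2. Segment the nuclei in the outer layer and calculate yellow divided by blue for each one.

3. Align the meristems on their centers, and outline the central and between-primordia regions in the same way each time.

4. Divide each image's ratios by their mean to put the images on a common scale.

5. Compare the two regions within each meristem, and show how consistent the difference is across plants.

6. Include your hormone response, which shows that a lower ratio corresponds to more signaling.

There is no reason to divide by a control map or to wait for a new line before making this claim. If the ratios come out as you describe, write that gibberellin signaling is lower at the center than between the primordia.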